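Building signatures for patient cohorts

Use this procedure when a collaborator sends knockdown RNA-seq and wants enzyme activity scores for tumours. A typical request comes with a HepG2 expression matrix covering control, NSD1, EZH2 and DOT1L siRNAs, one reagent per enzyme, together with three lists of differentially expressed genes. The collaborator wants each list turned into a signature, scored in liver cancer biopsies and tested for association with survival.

1. Start with each enzyme's abundance in the control samples. Compute 1,000,000 times its value divided by the protein-coding total, compare with TBP, and flag results below about 1. A signature can only report an enzyme that was there to deplete.

2. Repeat this in an independent dataset. Expect NSD1 to fail, since HepG2 expresses it at roughly 1% of TBP or lower. Avoid percentile ranks, which flatter nearly silent genes.

3. Request raw Ct values, controls without reverse transcriptase and westerns from the collaborator's stock, alongside an expressing line. Percentage knockdown means little near background, and published phenotypes cannot vouch for these cells. A correctly sized band lost on knockdown justifies keeping the arm.

4. Build no signature for an undetectable target. Its list probably reflects off-target effects and noise, yet could still predict survival if it happens to contain proliferation genes. Derive the NSD1 signature in an expressing line.

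5. Score the remaining signatures after confirming depletion, loss of the mark and key genes with a second reagent, because expressed targets also attract off-target artefacts.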